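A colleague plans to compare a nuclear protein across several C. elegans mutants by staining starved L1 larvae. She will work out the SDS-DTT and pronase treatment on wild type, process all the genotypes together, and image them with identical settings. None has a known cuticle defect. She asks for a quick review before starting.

Calibrating on wild type alone assumes that every strain permeabilizes equally fast, yet anecdotal experience puts the range at about 7 to 30 minutes. Poor antibody entry could pass for low protein. She should pilot each strain blind, using duplicate pellets matched for size and age on two days. Beginning before 7 minutes, she should inspect a drop every few minutes and, when fragments and single cells start rising, add nine volumes of egg buffer. If the times agree, one time with spot checks will do. Otherwise, she should monitor every tube.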